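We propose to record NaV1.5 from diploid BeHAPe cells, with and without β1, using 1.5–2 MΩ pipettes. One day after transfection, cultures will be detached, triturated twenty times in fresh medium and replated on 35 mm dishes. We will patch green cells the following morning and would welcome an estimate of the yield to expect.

**Review:** The protocol subjects live cells to force and a new environment, then counts on finding them normal. Preparation often provokes a response of its own. In cotton seedlings, the bacteria and some surfactants used to deliver a reporter gene also switch on wound genes before any promoter is assayed.

Here the provocations are trituration and fresh medium, and the response known for this line is membrane blebbing. Expect few gigaohm seals, possibly none, in either group. Restoring β1 will not help, since the defect probably stems from an off-target mutation.

I recommend preparing conditioned medium from a culture held for a week beyond confluence. Lift with Versene the day before recording, keep the cells in that medium, and replace most of the trituration with a pass through 10 µm nylon mesh. Relief is partial and no success rate is established, so estimate yield from a pilot, patching smooth cells within about 30 minutes of moving each dish into bath solution.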